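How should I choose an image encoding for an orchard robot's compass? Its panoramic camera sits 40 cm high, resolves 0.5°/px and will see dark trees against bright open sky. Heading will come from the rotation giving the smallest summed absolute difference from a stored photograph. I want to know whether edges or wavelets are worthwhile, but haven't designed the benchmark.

Best answer: You have one huge contrast feeding an additive score. Such a contrast can drown out better information, so methods that incidentally delete it get undeserved credit. Edges and wavelet details both blank uniform sky, whereas raw pixels probably chase the shifting outlines of nearby trees. Comparing only those would risk overselling the filters.

In simulated grassland at 1°/px, just zeroing the sky can take pixels from about last to tied with edges and above wavelets. For orchards that is a suspicion, so test it. Threshold the sky using your histogram, check that sunlit ground is spared, and zero it in both views, confirming that contrast falls. Compare all candidates, including raw pixels, over sideways offsets at 0.5, 1, 2 and 4°/px. Don't skip the finest, as wavelets seem to depend on sharp detail. Choose a filter only if it beats the sky-zeroed pixels.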